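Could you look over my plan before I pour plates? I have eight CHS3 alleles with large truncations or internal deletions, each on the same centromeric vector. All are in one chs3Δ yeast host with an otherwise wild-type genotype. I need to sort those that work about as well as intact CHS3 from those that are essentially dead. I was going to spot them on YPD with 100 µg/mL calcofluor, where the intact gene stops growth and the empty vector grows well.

Your plan is suitable. High doses on YPD cause trouble when one is seeking slight chitin recovery across different trafficking mutants, because their other defects can make them sensitive without extra chitin. That job calls for neutral-buffered synthetic medium and less dye. You are looking for large differences between CHS3 alleles in a single host, and your controls already separate well, so keep YPD at 100 µg/mL.

1. Grow two or three independent transformants per allele under plasmid selection, since cells that lose the plasmid will be resistant.
2. Adjust the cultures to equal density and prepare tenfold dilutions.
3. Spot them on YPD with and without dye, placing intact CHS3 and empty vector on each plate.
4. Incubate at 30°C and photograph on days two and three.

Call an allele functional if it blocks growth on the dye as intact CHS3 does. Call it severely defective if it grows like the empty vector. Judge whole spots, because scattered colonies may have lost the plasmid, and repeat any allele whose transformants disagree.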